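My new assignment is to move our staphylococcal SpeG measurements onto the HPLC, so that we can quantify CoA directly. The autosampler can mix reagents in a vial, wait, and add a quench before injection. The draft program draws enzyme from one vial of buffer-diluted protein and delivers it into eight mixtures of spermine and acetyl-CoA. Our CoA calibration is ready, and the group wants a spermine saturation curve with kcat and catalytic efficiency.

A different detector does nothing about the enzyme's history, so that shared vial has to go. SpeG has an allosteric polyamine site between its subunits. If it enters the reaction without having met spermine, I risk an S-shaped curve and an efficiency about three orders of magnitude too small.

I will make acetyl-CoA the shared starting reagent. The protein goes first to 100 µg/mL in 4 mM spermine, then to a 40× stock in 0.4 mM spermine, and then twentyfold into eight vials holding twice the intended spermine concentrations. Carryover adds 10 µM to each final value.

The program will hold each vial before adding an equal volume of 2 mM acetyl-CoA. I have no established hold time, so I will increase it until rates stop responding. Beginning near 1 nM monomer, I will time the quench for about 10% conversion.

I will compare Hill and hyperbolic fits, rechecking my handling if half-saturation is millimolar or the curve is sigmoidal. How much priming alone contributes is uncertain, so one matched run will use unprimed protein. The mixing sequence belongs in my report.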